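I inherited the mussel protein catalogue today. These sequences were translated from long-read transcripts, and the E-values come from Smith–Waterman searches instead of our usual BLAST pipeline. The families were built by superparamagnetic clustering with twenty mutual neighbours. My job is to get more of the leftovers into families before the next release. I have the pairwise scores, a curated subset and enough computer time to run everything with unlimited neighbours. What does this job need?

Unlimited neighbours would also rewire the good families. Most new errors could arise there, even with the leftovers placed well. That pattern is thinly documented, so I'll score shared, gained and lost sequences separately.

For the release, I'll step through K=2, 6, 20, 64 and all neighbours. After each temperature scan, I'll freeze clusters that melt without splitting, carrying forward only their most central members and the unassigned sequences. Earliest assignments will stand, mistakes included, so I'll check every round against the curated subset and stop when additions become unreliable.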